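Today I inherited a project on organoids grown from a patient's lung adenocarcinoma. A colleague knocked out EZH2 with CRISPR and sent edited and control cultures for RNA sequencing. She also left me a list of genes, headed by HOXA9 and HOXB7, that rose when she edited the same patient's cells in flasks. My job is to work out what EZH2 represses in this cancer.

Her list came from flasks, so I cannot assume it transfers. In mouse lung tumoroids, Hox promoters hold on to H3K27me3 without Ezh2 and remain off, while lineage genes like Foxp2 shed it and rise. Human tissue may differ, so I will check.

First I will confirm loss of EZH2 protein and bulk H3K27me3. Next I will inspect unfiltered HOX counts, analyze flasks and organoids separately, and map the mark in the organoids. Genes that lose it and gain expression are my candidates. Silent HOX genes would not justify repeating the edit.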